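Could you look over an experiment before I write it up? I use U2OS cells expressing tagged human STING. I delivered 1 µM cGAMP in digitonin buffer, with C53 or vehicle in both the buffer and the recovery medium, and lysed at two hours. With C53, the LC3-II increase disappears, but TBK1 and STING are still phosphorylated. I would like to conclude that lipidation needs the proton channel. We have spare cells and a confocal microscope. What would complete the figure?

This pattern can arise because C53, present from the start, holds STING in pre-Golgi puncta. TBK1 and STING are still phosphorylated, but STING never reaches the post-Golgi vesicles where most lipidation happens. So far, your blot shows only that lipidation is separable from TBK1 signaling. The essential change is to let STING reach the Golgi before it meets C53.

1. Fix cells at 0, 30, 60, 90 and 120 minutes after cGAMP alone, ideally using a low-expressing clone for synchrony. Stain STING, LC3 and either GM130 or Golgin97. Skip TGN46, because activation displaces it from the Golgi.
2. Calculate Golgi-overlapping STING intensity divided by total STING intensity for each cell. Pick the peak that precedes LC3 puncta, probably around 30 minutes for you.
3. Deliver cGAMP in digitonin buffer for 5–10 minutes, then restore medium. Keep C53 out of both solutions, and do not pretreat, since C53 alone produces similar puncta.
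4. Add C53 at your measured peak and leave it on. Be punctual, because lipidation saturates by two hours and C53 will not then reverse it.
5. Lyse about two hours after stimulation, alongside cGAMP-only, C53-only and simultaneous-addition controls, and repeat your blots.
6. On parallel coverslips, confirm that STING reaches and leaves the Golgi with delayed C53. You need the confocal because departing vesicles cluster beside the stacks.
7. Check channel block with lyso-pHluorin, which brightens on deacidified STING vesicles at roughly 60–120 minutes. C53 should nearly abolish those bright puncta.

If lipidation also vanishes while trafficking and phospho-TBK1 persist, you can write that the data support channel dependence, noting that C53 could have other effects. The trafficking block has been seen in few lines, and other labs' results are mixed, so image your simultaneous-addition control to learn whether it occurs in yours.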